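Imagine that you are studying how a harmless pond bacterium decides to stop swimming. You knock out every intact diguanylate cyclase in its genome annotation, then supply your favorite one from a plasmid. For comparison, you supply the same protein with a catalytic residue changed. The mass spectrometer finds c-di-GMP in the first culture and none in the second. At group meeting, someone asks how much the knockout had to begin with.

You don't know yet. Dead cyclase can erase the measurable pool, so your knockout might have started near wild type. Where would that come from? One possibility is a pseudogene that still makes a catalytic domain encoded after its premature stop. So give the knockout and wild type an empty vector, and grow them exactly like your other cultures. The empty-vector knockout is your starting level. Subtract it from each add-back to see what each protein does. Results differ among labs, and your bacterium may show neither effect, so measure it yourself.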